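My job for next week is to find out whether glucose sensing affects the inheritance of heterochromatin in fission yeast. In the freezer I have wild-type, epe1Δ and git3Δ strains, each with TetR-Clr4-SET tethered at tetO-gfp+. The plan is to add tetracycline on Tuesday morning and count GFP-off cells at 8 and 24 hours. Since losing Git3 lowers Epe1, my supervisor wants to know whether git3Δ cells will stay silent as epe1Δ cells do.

The 24-hour count only tells me about memory if the strains enter the test in comparable states, and I should expect that git3Δ won't. It does increase silencing just outside the native mating-type boundary, which makes it look like a substitute for epe1Δ. At this reporter, however, it weakens silencing before any tetracycline is added, and the cause is unknown. A poorly silenced cell could be green on Wednesday with its inheritance working perfectly well.

So the samples that matter most come before the drug. Here is what I'll do.

1. I'll grow git3Δ beside the wild-type reporter in normal glucose, without tetracycline.
2. I'll run both with the same cytometer settings and size gate.
3. I'll overlay the full GFP distributions and look for a shift toward higher GFP in the mutant.
4. I'll repeat this with fresh cultures. If the shift reproduces, I can't treat the starting states as equal.
5. I'll then report the initial silencing defect as a result in its own right, and say that this assay leaves inheritance in git3Δ unresolved.

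Could I divide each time point by the starting off fraction? Both curves would then begin at one, but I would only have changed the scale. The chromatin they started with would be no more alike than before, so I won't use that to claim stronger or weaker memory.

Wild type against epe1Δ in normal medium is still a sound release experiment, and it can go ahead on Tuesday.

For my supervisor's question, I need a different readout. In RNAi-deficient ago1Δ cells, pericentric silencing depends on inheritance. There, epe1Δ restores silencing of otr::ura4+, and git3Δ partially restores it. I'll book the cytometer for the untreated cultures on Monday and start assembling ago1Δ, ago1Δ epe1Δ and ago1Δ git3Δ strains with that reporter.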